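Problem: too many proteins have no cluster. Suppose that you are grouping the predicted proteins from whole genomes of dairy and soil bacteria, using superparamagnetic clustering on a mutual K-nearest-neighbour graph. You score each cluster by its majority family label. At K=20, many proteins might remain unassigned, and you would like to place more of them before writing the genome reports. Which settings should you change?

Most people would first allow all neighbours and run the whole set again. On bacterial genomes, that lowers both accuracy and coverage relative to K=20.

Nor can you assume that extra errors belong to newly placed proteins. When PDB sequences undergo the same change, most added errors against SCOP arise in sequences that already had a cluster. The division may differ in bacteria, so score shared, gained and lost proteins separately before assigning blame.

Rebuild the clustering in stages, protecting each stage's results:

1. Remove pairs with E-values above 0.1, and convert the rest to distances with d = −1/log10(E).
2. Build the mutual graph at K=2.
3. Scan temperature upwards from 0.0001 to 2 in steps of 0.01, using 20 spin states and 200 warm-started iterations per step. Link neighbours whose spin correlation exceeds 0.5.
4. Collect the leaves, meaning clusters that melt without splitting into two or more subclusters of at least three members.
5. Freeze their assignments. Replace each leaf with the member whose summed distance to the others is smallest.
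6. Cluster these representatives with all unassigned proteins at K=6. Repeat the scan, freezing and replacement there and at 20, 64 and all neighbours.

On whole bacterial genomes, expect about a third fewer errors than at fixed K=20, with similar coverage. The benefit here is therefore more reliable assignments, and you should plan for about as many unplaced proteins as before. Fixed K=6 is at least as accurate, if you can accept covering up to a quarter fewer sequences.

Majority-label scoring never penalises a split family, so some of the improvement could come from small, pure fragments. Count the clusters that each known family spans, and merge leaves where needed. Then write the reports from the staged clusters, listing the remaining proteins as unassigned.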